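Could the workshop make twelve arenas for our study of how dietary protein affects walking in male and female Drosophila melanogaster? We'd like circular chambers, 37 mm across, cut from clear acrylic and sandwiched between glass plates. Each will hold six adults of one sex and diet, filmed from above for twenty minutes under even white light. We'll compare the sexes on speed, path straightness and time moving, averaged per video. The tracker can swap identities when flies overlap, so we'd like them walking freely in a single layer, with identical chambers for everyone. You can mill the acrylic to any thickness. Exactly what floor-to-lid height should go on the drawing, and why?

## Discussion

How low must the lid be to enforce a single layer? A fly is roughly a millimetre thick and stands somewhat taller on its legs. A gap near 1.5 mm would prevent most overlaps, so it is tempting.

But what else does that lid do? It can brush the wings and back and alter posture. Females are larger than males, and protein swells their abdomens with eggs. An identical tight gap would therefore hinder females most, and probably well-fed females most of all. That could mimic both a sex difference and a sex by diet interaction. Would 2 mm solve it? It should clear their bodies, but it leaves little margin for large females lifting their wings or reaching the lid with their legs.

What does extra height cost? Flies can walk upside down on the glass and pass over one another. Do the resulting swaps matter? Not much. Every fly in a chamber shares a sex and diet, and you average per video. A swap can distort a short stretch of path, but it cannot move data between groups. Six flies in a 37 mm circle are also fairly sparse.

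Do the materials add anything? Acrylic can hold static charge, but here it forms only the rim. That rim will attract wall following, as in any arena, and its curvature is the same for everyone. I see no reason to change it.

I would put 3.0 mm, plus or minus 0.1 mm, on the drawing, measured between the inner glass faces. I am fairly confident that this lets both sexes walk freely while leaving little room for flight, though some overlaps will remain. Give the lids a dry siliconising coat to discourage ceiling walking, and split tracks at overlaps before calculating speed and straightness.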